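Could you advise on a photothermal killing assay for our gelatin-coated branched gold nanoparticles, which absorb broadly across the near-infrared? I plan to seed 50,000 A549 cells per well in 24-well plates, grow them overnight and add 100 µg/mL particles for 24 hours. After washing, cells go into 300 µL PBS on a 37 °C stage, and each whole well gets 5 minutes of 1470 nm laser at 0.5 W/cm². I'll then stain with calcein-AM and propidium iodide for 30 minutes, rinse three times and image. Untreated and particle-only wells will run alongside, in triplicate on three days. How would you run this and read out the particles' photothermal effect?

The particles must compete with the buffer for the light, and at 1470 nm water absorbs strongly, at roughly 30 per centimetre. In a 1.9 cm² well, 300 µL stands about 1.6 mm deep and absorbs around 99% of the beam. With illumination from above, very little reaches the cell-associated gold. From below, the gold sees the light first, but water absorbs almost all the remainder.

Each well receives about 0.95 W, or 285 J over five minutes. The buffer's heat capacity is about 1.3 J/°C, so it initially warms at roughly 0.7 °C per second and could pass 50 °C within half a minute. The plastic, stage and evaporation will remove heat, but staying below 43 °C would require shedding nearly a watt across only six degrees. A plastic well loses perhaps a tenth to a fifth of that. Lethal heating and appreciable evaporation are therefore likely with or without particles, and neither planned control would reveal the cause.

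The readout adds a second problem. Heat-killed cells can detach, so three rinses may remove many propidium iodide-positive cells and inflate the apparent viability of partly killed wells.

As written, the assay will most likely show near-total killing from hot buffer. It should be run at about 808 nm, where this layer of water absorbs well under 1%, or at 1064 nm, where it absorbs roughly 2%. Lowering the power at 1470 nm would not improve the gold's share of the absorption. Add particle-free, laser-only wells, monitor temperature, and choose an exposure that leaves those wells viable. Stain and image without rinsing, counting live cells per area as well as dead ones. The photothermal effect is the loss of viable cells with particles plus laser beyond that caused by each alone.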